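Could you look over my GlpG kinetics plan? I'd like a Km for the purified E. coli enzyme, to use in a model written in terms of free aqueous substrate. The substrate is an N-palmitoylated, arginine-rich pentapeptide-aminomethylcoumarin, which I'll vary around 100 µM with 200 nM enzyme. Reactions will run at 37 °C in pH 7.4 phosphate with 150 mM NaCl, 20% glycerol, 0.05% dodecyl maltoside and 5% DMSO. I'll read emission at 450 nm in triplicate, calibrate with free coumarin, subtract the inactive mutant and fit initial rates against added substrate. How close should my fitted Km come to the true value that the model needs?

Let's start by drawing where the substrate sits. We have about 1 mM dodecyl maltoside, against a critical micelle concentration of roughly 0.2 mM, somewhat higher with glycerol and DMSO. That leaves most of the detergent in micelles, roughly 5 to 8 µM of them, and GlpG has its own detergent belt. Now we add a peptide with a sixteen-carbon tail. The arginines help it dissolve, but they can remain in water while the tail buries itself, so we expect most of it to join micelles.

How much would that matter? For added and free substrate to agree within twofold, at least half must stay in water. With a palmitoyl chain, a rough expectation is a few percent or less. The enzyme then responds largely to substrate's mole fraction in detergent, so adding detergent should dilute the substrate and raise the apparent Km. At 100 µM, substrate also makes up about a tenth of the micellar material, so our titration changes the micelles' charge. Neither coumarin calibration nor mutant subtraction corrects for this.

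So we should expect an apparent Km specific to 0.05% detergent, probably exceeding the free aqueous value by a rough factor of ten or more, however good the fit looks. We can test this by repeating the curves at several detergent concentrations, but conversion requires measuring partitioning in this buffer, for example by equilibrium dialysis with recovery checked. We can then refit against free substrate, or better, give the model an explicit micellar compartment.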